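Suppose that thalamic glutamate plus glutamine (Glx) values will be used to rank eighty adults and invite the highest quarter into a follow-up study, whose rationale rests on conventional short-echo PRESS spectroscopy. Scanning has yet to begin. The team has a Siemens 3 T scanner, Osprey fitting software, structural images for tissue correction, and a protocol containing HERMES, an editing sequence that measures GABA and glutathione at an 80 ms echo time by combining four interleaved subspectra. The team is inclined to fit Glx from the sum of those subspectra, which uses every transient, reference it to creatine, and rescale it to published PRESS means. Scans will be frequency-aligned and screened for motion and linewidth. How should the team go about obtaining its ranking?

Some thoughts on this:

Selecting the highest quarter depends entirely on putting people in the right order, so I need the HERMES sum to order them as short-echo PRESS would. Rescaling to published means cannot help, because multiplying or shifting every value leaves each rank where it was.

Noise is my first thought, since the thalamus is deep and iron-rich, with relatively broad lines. Does using every transient solve that? It reduces random noise, but it cannot separate overlapping peaks. By 80 ms the Glx signal has weakened, while the sum retains its neighbours, so fitted values might vary with linewidth even among scans that pass screening. Errors that differ between people would reshuffle those near the cutoff.

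Whether the errors are large enough is something only experimental findings can tell. Summed thalamic Glx tends to scatter much more than short-echo Glx and to preserve its ranking poorly, with overlap a suspected cause. The GABA difference spectrum is usually less variable than the sum, but is no dependable substitute either. The evidence is limited and results are mixed across laboratories, so agreement needs checking on this scanner.

Since scanning has not begun, the team should add short-echo PRESS in the same voxel and rank everyone on that, keeping HERMES for GABA and glutathione. The paired scans will let them check rank agreement, controlling for linewidth. I am confident in this plan, though unsure how badly the sum would perform.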